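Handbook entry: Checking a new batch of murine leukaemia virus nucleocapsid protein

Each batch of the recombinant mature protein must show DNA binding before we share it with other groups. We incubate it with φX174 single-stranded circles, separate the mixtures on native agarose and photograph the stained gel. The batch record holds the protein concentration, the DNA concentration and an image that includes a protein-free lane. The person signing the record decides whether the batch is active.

1. Look below the control band before failing a batch. A small basic protein can shrink a long single strand enough to speed it up, so demanding an upward shift can reject active material.

2. Use 1 ng/µL DNA, about 3 µM nucleotide. More concentrated mixtures can aggregate at the same protein ratio.

3. Incubate for 30 minutes at 37 °C in 100 mM NaCl and 1 mM magnesium, pH 7.4. Low salt, missing magnesium and long waits encourage particles to fuse.

4. Titrate from 0.05 to 1 µM protein, including 0.30 and 0.38 µM. These two points supply one protein per 10 and 8 nucleotides, where HIV-1 NCp7 compacts best. The evidence comes mainly from HIV-1 proteins, so locate the murine optimum yourself.

5. Log faster bands as compaction, slower bands as probable coating, and smears or well signal as probable aggregation. Well signal alone cannot certify a batch, since nucleocapsid unable to bind zinc can still aggregate DNA.

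6. Verify by diluting both partners together, which should favour a fast band, and check particle size by light scattering.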